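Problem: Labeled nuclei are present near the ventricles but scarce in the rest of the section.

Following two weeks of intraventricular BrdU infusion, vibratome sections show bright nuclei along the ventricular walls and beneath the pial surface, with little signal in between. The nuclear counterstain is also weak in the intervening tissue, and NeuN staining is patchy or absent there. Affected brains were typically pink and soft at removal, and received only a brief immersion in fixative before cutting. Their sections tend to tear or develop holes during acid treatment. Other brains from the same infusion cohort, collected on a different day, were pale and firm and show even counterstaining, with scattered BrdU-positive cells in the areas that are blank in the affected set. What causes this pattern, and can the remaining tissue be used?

This is almost certainly underfixation after a failed perfusion. Pink, soft brains still contain blood, and brief immersion fixes only the surfaces that fixative reaches first, the pia and ventricular walls. The interior then degrades and loses DNA and antigens during acid treatment. Limited BrdU penetration would not explain the weak counterstain, missing NeuN or tearing.

Some tissue may be salvageable:

- Uncut blocks have the best chance. Slice them into 3 to 4 mm slabs and fix in fresh 4% paraformaldehyde for 24 to 48 hours at 4°C.
- Existing sections can be postfixed for 1 to 2 hours and dried onto charged slides. Try citrate retrieval (pH 6, about 90°C, 20 minutes) instead of HCl.
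- Stain a few alongside a good brain, including a counterstained section without acid or heat. If interior nuclei are still poor, the damage is permanent.

Unless counterstaining and NeuN become uniform, exclude these brains from counts, because blank areas are not true zeros. Even rescued tissue is safest used qualitatively, and check whether exclusions unbalance your groups.

Next time, clear with saline until the liver pales, perfuse with fresh fixative (about 200 to 300 ml per rat or 30 to 50 ml per mouse), and postfix overnight. If the body does not stiffen, reposition the needle. Slab any pink brain immediately and immerse it for 48 hours.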